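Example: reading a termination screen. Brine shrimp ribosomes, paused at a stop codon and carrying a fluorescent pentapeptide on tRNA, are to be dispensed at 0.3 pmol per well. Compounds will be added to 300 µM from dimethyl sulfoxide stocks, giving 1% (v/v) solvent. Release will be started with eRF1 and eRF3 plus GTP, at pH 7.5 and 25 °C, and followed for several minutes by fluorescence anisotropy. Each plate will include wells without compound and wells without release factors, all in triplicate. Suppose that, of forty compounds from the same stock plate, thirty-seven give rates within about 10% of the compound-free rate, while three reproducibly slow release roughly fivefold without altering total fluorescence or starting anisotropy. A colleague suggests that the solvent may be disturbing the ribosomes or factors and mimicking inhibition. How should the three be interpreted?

Dimethyl sulfoxide can perturb ribosomes and proteins, and the compound-free wells are not explicitly described as solvent-matched. To explain these hits, however, 1% solvent would have to slow release by about 80%, and do so in only three of forty wells receiving the same amount. The thirty-seven inactive compounds serve as solvent controls. If the reference wells lack solvent, their agreement shows that its effect is no more than about 10%. If the reference wells contain it, any effect is already shared. Either way, solvent cannot account for the fivefold difference, and the assay evidently remains able to detect inhibition.

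Optical interference is another possibility at 300 µM, since fluorescent or quenching compounds can distort anisotropy. A distortion large enough to mimic such slowing should alter total fluorescence or starting anisotropy, and neither changes. The unchanged starting value also argues against gross disruption of the labelled complex before the factors are added.

The three should therefore be interpreted as real, compound-dependent inhibitors of peptide release in this assay, leaving roughly 20% of the control rate at 300 µM. The solvent explanation does not hold. The screen does not establish selectivity or whether they act on the ribosome, eRF1 or eRF3, so the next step is concentration-response measurement with fresh compound at a constant 1% solvent, followed by the usual specificity and mechanism tests.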